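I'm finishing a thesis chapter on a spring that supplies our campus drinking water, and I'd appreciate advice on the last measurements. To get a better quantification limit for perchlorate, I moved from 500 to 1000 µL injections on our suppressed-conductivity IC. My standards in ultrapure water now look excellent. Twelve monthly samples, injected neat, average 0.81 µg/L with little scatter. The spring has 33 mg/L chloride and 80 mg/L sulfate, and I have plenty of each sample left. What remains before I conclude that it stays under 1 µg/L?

In natural water, trace perchlorate emerges on the tail of a much larger peak of common anions, and part of its area gets missed. Bigger injections and lower concentrations make this worse. Your new loop could therefore be costing you a third to a half of the signal, however good the standards look, and 0.81 could really exceed 1 µg/L.

The evidence is not consistent across labs, so start by measuring the effect. Prepare perchlorate-free water matching the spring's major anions, including bicarbonate. Add perchlorate at 1 and 5 µg/L, and run both loop sizes. For each combination, compute R = area in this water / area of the same concentration in ultrapure water.

Estimate each month's concentration as reading / R, taking R from 1 µg/L and 1000 µL. An R below about 0.8 overturns your conclusion.

Then reanalyse the stored samples against standards made in the matched water, using a loop that gives 85–115% recovery and sufficient sensitivity if either does. Until then, treat corrected values over 1 µg/L as probable exceedances.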